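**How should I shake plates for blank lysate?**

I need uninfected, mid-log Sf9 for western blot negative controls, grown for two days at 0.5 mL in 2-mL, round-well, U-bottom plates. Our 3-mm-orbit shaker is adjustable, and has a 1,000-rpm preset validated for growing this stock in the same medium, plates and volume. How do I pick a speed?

**Best answer**

Before reusing a validated speed, ask whether your cells will be larger than those it was tested on, since bigger cells fall out of suspension more readily. That's how people get caught with Hi5 or swollen, infected Sf9, which need about 1,200 rpm in these plates even when healthy Sf9 thrive at less.

But the trap needs a size increase, and you have none. You're adding no virus and keeping the same line in log phase, so these are the very cells that the validation covered. Select the preset, grow for your two days, and harvest as usual.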